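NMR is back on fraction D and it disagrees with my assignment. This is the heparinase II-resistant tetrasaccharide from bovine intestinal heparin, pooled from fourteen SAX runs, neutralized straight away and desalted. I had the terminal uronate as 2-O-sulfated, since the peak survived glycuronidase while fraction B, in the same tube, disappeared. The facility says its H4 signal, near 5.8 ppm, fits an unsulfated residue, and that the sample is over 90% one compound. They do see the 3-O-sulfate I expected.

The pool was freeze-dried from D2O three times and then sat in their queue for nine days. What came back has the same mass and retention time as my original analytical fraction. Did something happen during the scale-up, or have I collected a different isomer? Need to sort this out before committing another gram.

Most likely neither. I'd trust the NMR and revise the assignment. Glycuronidase often fails on 3-O-sulfated tetrasaccharides with an unsulfated terminal uronate, so fraction B shows only that the enzyme was active. It prefers a 6-O-sulfate on the neighboring glucosamine, which bovine intestinal heparin often lacks. Sulfate loss would change the mass, and a different isomer would probably shift on SAX.

Ask the facility to check the terminal H2 in the existing data: about 3.8 ppm means unsulfated, against 4.6 for sulfated. Your mass then requires that sulfate elsewhere, so use HSQC and TOCSY to check both glucosamines and the internal uronate.

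Before committing the gram, co-inject the pool with your original fraction and treat an aliquot with Δ4,5 2-O-sulfatase, spiking in a known 2-O-sulfated control. If you get one peak on co-injection and only the control loses 80 Da, go ahead, provided the revised structure is one you want. Use the sulfatase to recheck anything else assigned from resistance alone.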